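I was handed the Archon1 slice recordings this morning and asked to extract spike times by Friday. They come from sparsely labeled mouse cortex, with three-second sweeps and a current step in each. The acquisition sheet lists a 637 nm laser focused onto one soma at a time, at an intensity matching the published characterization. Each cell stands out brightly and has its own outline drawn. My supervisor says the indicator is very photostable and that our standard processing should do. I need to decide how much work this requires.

Can I lean on that photostability? It would mislead me if these were lamp-lit or LED-lit recordings averaged over patches of tissue. There, Archon1 is weakly excited, everything fluorescent enters the average, and the baseline can sink by several percent within seconds, possibly because autofluorescence fades.

But the sheet says that a strong red laser was aimed at one soma, and each trace comes from that bright cell. Those are the conditions under which Archon1 earned its reputation. My supervisor's expectation applies, and I have no reason to request extra recordings or unlabeled slices.

I will use the standard processing. I will average the pixels inside each outline, subtract the local background and take F_rest from the period before the current step. Then I will calculate (F − F_rest) / F_rest, remove the slow depolarization with our usual high-pass filter and mark peaks above our noise threshold. After the normal visual check for movement and missed events, I can export the spike times.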